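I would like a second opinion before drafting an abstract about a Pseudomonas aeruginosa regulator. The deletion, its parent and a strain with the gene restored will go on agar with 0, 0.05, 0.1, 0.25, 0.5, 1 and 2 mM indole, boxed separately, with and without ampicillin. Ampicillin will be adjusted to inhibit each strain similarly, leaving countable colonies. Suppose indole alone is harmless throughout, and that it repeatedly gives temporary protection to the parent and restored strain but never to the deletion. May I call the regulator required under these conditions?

You may, if the counts come out that way. The false requirements to worry about come from testing one indole level. P. aeruginosa strains missing the efflux genes oprM or mexB, or the β-lactamase gene ampC, look unprotected on ampicillin agar at one level and are protected at another. Your design already runs from 0.05 to 2 mM, so your verdict does not rest on a single level. Matched inhibition deals with differences in ampicillin sensitivity, and the restored strain ties the defect to your gene.

Analyse the plates in the normal way. Take the 24-hour counts, correct for dilution, and divide each ampicillin count by the antibiotic-free count for the same strain and indole level. Plot these fractions against indole, showing every repeat, and compare each with that strain's indole-free value.

If the deletion never rises reproducibly above its baseline while the other two do, the work is complete. Write that the regulator is required for protection from ampicillin on agar over the tested range of 0.05 to 2 mM indole.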